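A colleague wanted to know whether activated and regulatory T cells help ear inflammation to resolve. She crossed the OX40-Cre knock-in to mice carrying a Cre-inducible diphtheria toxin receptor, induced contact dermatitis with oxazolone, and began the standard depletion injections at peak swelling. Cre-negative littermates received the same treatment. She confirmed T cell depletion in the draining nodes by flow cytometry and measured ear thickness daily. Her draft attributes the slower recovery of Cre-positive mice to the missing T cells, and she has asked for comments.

Repeat the depletion in Cre-negative hosts reconstituted with marrow from these mice. OX40-Cre recombines extensively in healthy epidermis and hair follicles, so keratinocytes in the intact animals probably carry the receptor too. The injections may be killing cells in the very tissue being measured. Littermates lack the receptor in both compartments, and confirming T cell depletion says nothing about the epidermis.

Irradiate congenically marked hosts and give them Cre-positive marrow with or without the receptor allele. Wait eight to twelve weeks, confirm chimerism, and then challenge and deplete both groups. If surviving host T cells could hide the effect, use Rag-deficient hosts. Also put wild-type marrow into receptor-bearing Cre-positive hosts and control hosts.

Slow recovery that follows the donor supports a marrow-derived cause, which transfer of purified T cells can narrow further. Slow recovery that follows the host points toward the skin.

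The epidermal evidence comes from reporter imaging and one floxed gene, so she should measure recombination of her own allele in sorted keratinocytes. Until then, the draft cannot credit T cells.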